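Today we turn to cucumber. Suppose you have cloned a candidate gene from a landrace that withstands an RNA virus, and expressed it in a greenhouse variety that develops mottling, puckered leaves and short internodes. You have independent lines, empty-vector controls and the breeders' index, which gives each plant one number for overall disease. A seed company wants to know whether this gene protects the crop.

Think about what you actually transferred. The landrace may owe its health to several genes, and you took one. That one might clear the mottling and lower the virus tenfold while leaving the puckering. The index would then mostly report puckering, and you would miss the protection.

Begin with the mapping records. If plants homozygous for the locus fared worse than the landrace, expect partial protection. If heterozygotes were intermediate, dosage may matter.

Now comes the decisive change. Give every plant three scores, one per symptom. Use 1 for absent, 2 for faint, 3 for clear on at least two leaves or internodes, 4 for widespread and 5 for severe throughout. Work blind, with mocks of the same line for reference. Do not add the scores or keep only the highest, because the stubborn symptom would take over again.

Score several times, perhaps at 10, 14 and 28 days, following the pace of disease in the controls. Ten plants per line can reveal large effects. Test each symptom against the empty-vector plants with a Mann–Whitney test, and correct for multiple comparisons.

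Then measure virus in young leaves, using RT-qPCR because the genome is RNA. Control load divided by line load is your fold reduction. Ask which symptoms follow it.

You can claim resistance when independent lines reproducibly have less virus and less of at least one symptom. Tell the company which symptoms remain. Better looks with the same load suggest tolerance.

If Agrobacterium delivered the virus, confirm with sap inoculation, since the gene might only hinder delivery. If nothing improves, check the splice isoform and the protein before giving up.

The evidence for symptoms parting company comes from one gene, host and virus. Let your own cucumbers show which symptom responds, and commit to it before you repeat the experiment.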